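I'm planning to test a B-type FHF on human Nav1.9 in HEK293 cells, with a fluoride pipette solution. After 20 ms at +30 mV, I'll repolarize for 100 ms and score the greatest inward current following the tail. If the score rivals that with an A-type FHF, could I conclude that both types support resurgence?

Your score gives one name to anything arriving within a long interval. Unselective totals flatter samples containing little of the target. When magnetic particles from bacteria are assayed by iron, a worse extraction can even look better, probably because intact cells bring their own iron along.

Your stowaway is a slow, persistent current, probably window current, which Nav1.9 produces with no FHF at all. It could make an inactive protein look effective.

The claim needs a fast hump, peaking near 2 ms, since that is how FHF-mediated resurgence appears in this channel. Compare both groups with FHF-free cells, measuring from roughly 4 ms until just before the slow climb. Keep the current that grows over tens of milliseconds as a separate result, and don't use it as a baseline.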